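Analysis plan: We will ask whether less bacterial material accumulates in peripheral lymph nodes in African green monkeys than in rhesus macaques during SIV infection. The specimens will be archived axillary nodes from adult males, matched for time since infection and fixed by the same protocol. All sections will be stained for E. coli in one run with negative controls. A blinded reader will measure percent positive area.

We will compare the species directly. Separate baselines would matter if we were inferring barrier damage from colonic lipopolysaccharide or myeloperoxidase, because uninfected green monkeys in at least one population stain as heavily there as some chronically infected rhesus. Our specimens are axillary nodes, where those green monkeys have almost no microbial staining, and our question concerns only the material in the nodes. We will therefore calculate one mean per animal and report the species difference in E. coli positive area with its confidence interval.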